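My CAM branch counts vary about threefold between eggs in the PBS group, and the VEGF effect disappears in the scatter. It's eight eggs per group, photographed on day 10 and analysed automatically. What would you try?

I'd check the tracing first, since automated branch counts are very sensitive to glare, focus and contrast, and you can fix that with the photos you have. Hand count the same sized region, blinded, in your two highest and two lowest PBS eggs.

- If hand counts are much tighter, the software is adding the scatter. Use the green channel, flatten the background, mask glare and the disc, and prune short spurs. Vessel length density is often steadier than branching.
- If they tighten only when you match regions, it's sampling. Measure a fixed ring, say 1 to 3 mm from the disc edge, and place future discs away from large vessels.
- If the eggs really differ, photograph each before treatment and use that baseline as a covariate. Randomise eggs and set exclusion rules beforehand.
- If high PBS eggs show vessels converging on the disc, suspect irritation. Try a gentler carrier such as methylcellulose, or cortisone acetate on filter discs.

Next time, use 12 to 15 surviving eggs per group, since eight is thin for CAM work. Include bFGF as a positive control and use fresh VEGF with carrier protein. Injecting a little cream or Intralipid under the membrane at the endpoint hides deeper vessels and greatly improves contrast.

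If tracing remains unreliable, count vessels crossing a fixed circle around the disc by hand.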